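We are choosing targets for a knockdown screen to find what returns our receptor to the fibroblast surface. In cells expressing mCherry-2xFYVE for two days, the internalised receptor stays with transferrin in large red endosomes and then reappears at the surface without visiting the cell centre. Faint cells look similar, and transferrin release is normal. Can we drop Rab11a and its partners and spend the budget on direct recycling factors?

Keep them until you have mapped the route without the probe. Expressed 2xFYVE can mimic Vps34 inhibition and remove the central Rab11a compartment, so your receptor may have had none to visit. Normal transferrin release and faint expression do not exclude this.

Compare probe-expressing, untransfected, mCherry-only and double C215S cells after a 45-minute transferrin load. Stain Rab11a and γ-tubulin, and check confocal stacks for the centrosomal cluster. Effects on other cargoes remain untested, so measure your receptor's overlap with Rab11a directly, and choose targets from its route in probe-free cells.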